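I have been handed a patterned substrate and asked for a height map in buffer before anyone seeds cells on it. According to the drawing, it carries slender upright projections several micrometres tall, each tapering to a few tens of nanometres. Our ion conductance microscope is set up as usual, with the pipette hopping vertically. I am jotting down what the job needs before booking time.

First I must ask whether these projections can stop the pipette. Walls running alongside it block almost no current, so it may register only the floor. I will calculate arctan[(base width − tip width)/(2 × height)]. If that gives a few degrees, with tips no wider than the aperture and much smaller than a pixel, I expect a flat map.

In that case I will lean the pipette and its travel toward the wall's normal. Since the cutoff is uncertain, I will try a known array first and check it for breakage.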